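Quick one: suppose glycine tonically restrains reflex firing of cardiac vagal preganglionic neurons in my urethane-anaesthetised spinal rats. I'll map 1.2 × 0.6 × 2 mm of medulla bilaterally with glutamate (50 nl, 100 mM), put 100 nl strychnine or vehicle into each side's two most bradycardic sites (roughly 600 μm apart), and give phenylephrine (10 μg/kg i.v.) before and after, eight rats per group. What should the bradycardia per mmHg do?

The detail I'd look at first is coverage. Cardiac vagal preganglionic neurons lie in a column in and around the nucleus ambiguus, and you are treating only two spots on each side. If most of the neurons carrying the reflex lay beyond the strychnine, real glycinergic restraint could leave little trace in the heart rate.

Your volumes make that unlikely. A 100 nl injection is equivalent to a sphere nearly 600 μm across, and because it travels through extracellular space, which makes up about a fifth of the tissue, it should reach across roughly a millimetre. Two injections 600 μm apart should therefore merge and cover something like 1.5 mm of the column. They are also bilateral and centred where glutamate slows the heart most, so they should reach much of the relevant population. Missing some outlying cells would trim the effect without changing its direction.

The readout suits the question too. With a high spinal transection, the reflex cannot slow the heart by withdrawing sympathetic drive, so the response to phenylephrine is essentially vagal. Dividing by the pressure rise allows for modest differences between boluses, and the vehicle group shares the mapping, injected volume, repeat dosing and time under urethane.

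So, on your supposition, the bradycardia per mmHg should increase after strychnine and stay about the same after vehicle. The same baroreceptor input will drive more vagal firing once the inhibition is lifted, making the slope of heart rate against pressure more negative. Resting heart rate may also fall if glycine restrains ongoing firing, but it needn't for the gain to rise. Compare each rat's before-to-after change in gain between the two groups.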